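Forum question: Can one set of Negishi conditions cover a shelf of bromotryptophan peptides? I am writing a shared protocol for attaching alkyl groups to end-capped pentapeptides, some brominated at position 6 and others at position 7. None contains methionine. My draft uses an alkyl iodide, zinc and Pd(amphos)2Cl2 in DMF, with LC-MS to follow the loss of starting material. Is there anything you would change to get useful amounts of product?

Best answer: Change the solvent. The 7-bromo pentapeptides dissolve poorly in neat DMF and often give little product. DMSO dissolves them and improves coupling, so don't reject it because it coordinates metals. Better dissolution is the likely reason, although DMSO may instead affect organozinc formation or palladium coordination.

For 6-bromo pentapeptides, DMF-rich mixtures with DMSO, from 3:1 to 3:2, give high product levels with little debromination. Whether those mixtures also suit 7-bromo peptides is unsettled.

Degas the peptide solution with argon for 30 minutes. Add it last, under argon, to activated zinc (4.4 equivalents), catalyst (10 mol%), solvent and iodide (4.0 equivalents). Purge, seal and stir vigorously at 40 °C for 24–48 hours.

Change the readout too. Starting material also disappears through debromination, even when fully dissolved, so measure product, bromide and debrominated peptide separately and judge by product.

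Write two solvent lines into your protocol: anhydrous 3:2 DMF/DMSO for the 6-bromo peptides, and neat anhydrous DMSO for the 7-bromo peptides.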